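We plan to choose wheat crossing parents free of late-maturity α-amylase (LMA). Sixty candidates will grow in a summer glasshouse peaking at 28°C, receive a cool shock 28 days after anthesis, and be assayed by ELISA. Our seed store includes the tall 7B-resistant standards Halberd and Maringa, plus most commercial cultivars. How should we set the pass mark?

Your pass mark will rest on something labelled unresponsive, under a strong stimulus. Such labels often describe a reduced response, which favourable conditions can enlarge. A Toxoplasma strain that cannot grow in culture without added uracil can still multiply in immunodeficient mice, probably on traces from the host.

Your tall standards earned their label without a shock. They can express LMA when summer warmth is followed by cooling, for reasons still unsettled. A mark based on them would then sit too high and admit susceptible parents.

Labs report mixed results, so check this in your glasshouse. Base the mark on Hartog and Janz, which normally stay low after shock, and keep the tall standards out of it. In every run, replicate all controls shocked and unshocked. Hartog and Janz should barely move, while shocked susceptible controls read clearly higher; otherwise, repeat. Then take the shocked negatives' mean log optical density plus three standard deviations, and validate that mark locally.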